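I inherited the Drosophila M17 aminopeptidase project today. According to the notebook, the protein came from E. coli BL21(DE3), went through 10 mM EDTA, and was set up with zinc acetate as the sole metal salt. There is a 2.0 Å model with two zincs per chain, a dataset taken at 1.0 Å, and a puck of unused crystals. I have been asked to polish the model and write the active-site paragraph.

Before polishing anything, I need data from one crystal on both sides of the zinc edge at 1.283 Å. The notebook tells me what was added, but manganese acquired in the host can outlast EDTA and keep both sites. I don't know how common that is, and our model wouldn't reveal it. A false zinc would merely have a raised B-factor or about 0.8 occupancy, and would still show an anomalous peak at 1.0 Å.

I'll collect at 0.98 and 1.305 Å with Friedel mates unmerged, then make anomalous difference maps with model phases and matching cutoffs, using sulfurs for calibration. At the longer wavelength, zinc should shrink to about a fifth, while manganese should grow about 1.6-fold. Something between could be a mixture.

Growth also fits iron, cobalt, nickel, or copper, so I want fluorescence from a back-soaked crystal too. Manganese emits at 5.90 keV and zinc at 8.64 keV.

Then I'll refine each site with the appropriate scattering factors and distances. My paragraph will describe the crystal's metal without claiming that the fly uses it.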